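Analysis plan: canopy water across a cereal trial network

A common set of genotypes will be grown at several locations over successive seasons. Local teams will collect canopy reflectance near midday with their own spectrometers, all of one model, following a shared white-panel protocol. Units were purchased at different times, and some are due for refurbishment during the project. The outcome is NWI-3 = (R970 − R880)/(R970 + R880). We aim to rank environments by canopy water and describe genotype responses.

Environments will be compared only after all readings are on one instrument's scale. A direct analysis would assign any instrument offset to location or season. Units of one model can contain different mirrors or gratings, and white referencing may leave them disagreeing at 970 nm. A 2% error in the band ratio amounts to about 0.01 in NWI-3. Because little evidence exists on these offsets, we will assume neither a size nor a sign.

**Inventory.** Each dataset will be linked to its mirrors, grating and processing settings. One stable configuration, kept unchanged throughout, will serve as the reference.

**Overlap.** Every other configuration will measure the same plots simultaneously with the reference, with height, field of view, panel and smoothing matched. Plots will cover the network's full wet-to-dry range. This is the scheduling priority: units will be paired before refurbishment, while their old optics still exist, and again afterward.

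**Conversion.** We will examine d = NWI(reference) − NWI(other) against the mean of each pair. Where there is no trend, mean d will be added to that configuration's data. Otherwise, Deming regression will supply a slope and intercept. Configurations showing negligible bias will remain unadjusted. Any additional index will be assessed separately.

**Validation and inference.** Corrected differences must center on zero in plots excluded from fitting, collected on another day where possible. Location and season contrasts will be interpreted only when they exceed their combined calibration and sampling uncertainty.

**Missing overlap.** For an unpaired configuration, we will state that environment and instrument effects are inseparable and restrict genotype comparisons to one instrument and session. Values centered by location may illustrate genotype patterns, but cannot rank locations, because centering erases real differences too. Stress rankings will then rest on leaf water potential, supported by stomatal conductance or grain carbon isotope discrimination.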